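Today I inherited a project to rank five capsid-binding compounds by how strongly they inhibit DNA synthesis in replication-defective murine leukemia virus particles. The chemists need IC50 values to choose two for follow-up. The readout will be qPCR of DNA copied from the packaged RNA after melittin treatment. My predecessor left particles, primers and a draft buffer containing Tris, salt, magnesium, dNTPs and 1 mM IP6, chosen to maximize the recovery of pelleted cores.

Before dosing anything, I must add 6.7 mM ATP to get the uninhibited reaction working. These particles need millimolar ribonucleotides to make DNA efficiently. Without them I would be fitting curves to a late signal near background, and the chemists might choose on noise. CTP at 6.7 mM is an alternative, but GTP and UTP are not, despite stabilizing cores.

The IP6 also has to come down. Millimolar IP6 gives plenty of cores, yet synthesis is highest at 40–80 µM and drops above 160 µM. A good pellet doesn't predict activity.

My 2x mix will contain 13.4 mM ATP, 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. I'll use neutralized nucleotides and make no untested correction for magnesium chelation.

After clearing plasmid from the particles with DNase and inactivating it, I'll add 8 µL of particles to 10 µL of mix. The last 2 µL will carry compound or matched vehicle in water. Tubes will sit at 37 °C for 10 hours, and no longer without a time course, because the earlier products can decay. Then I'll column-purify, quantify early, intermediate and late DNA, and verify long products by endpoint PCR.

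The pilot needs separate tubes lacking ATP, IP6, melittin or dNTPs, plus one with AZT triphosphate. All should fall well below the complete reaction. The ATP omission matters especially, since this requirement is unexplained and might differ outside the one buffer system where it is known.

Once that passes, I'll titrate each compound, subtract the no-dNTP background, express late DNA as a percentage of vehicle, and fit the IC50 values.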